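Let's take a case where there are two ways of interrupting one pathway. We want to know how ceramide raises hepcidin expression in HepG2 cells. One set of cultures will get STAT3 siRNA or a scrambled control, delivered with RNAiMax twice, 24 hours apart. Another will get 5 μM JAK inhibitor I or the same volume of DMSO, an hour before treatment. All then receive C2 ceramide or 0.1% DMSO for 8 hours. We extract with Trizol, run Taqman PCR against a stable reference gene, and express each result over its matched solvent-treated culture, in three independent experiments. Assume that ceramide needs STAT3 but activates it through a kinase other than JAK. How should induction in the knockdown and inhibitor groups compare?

Let's draw ceramide leading to an unknown kinase, then STAT3, then hepcidin, with JAK feeding into STAT3 from the side. The siRNA removes a required link, while the inhibitor closes a side entrance. These tools work best in cells that take up siRNA, turn the target over and keep the downstream response intact. HepG2 cells transfect adequately and have functional STAT3 signalling to hepcidin, and two rounds should allow substantial protein depletion.

Could the delivery methods mislead us? Lipid transfection can stress cells, and DMSO can shift liver gene expression. To create a false difference, though, they would have to act unequally on cultures receiving the same handling. The scrambled control shares the lipid exposure, and the inhibitor control shares the extra DMSO, probably totalling only about 0.2%. Outright masking would show up as lost induction in those controls, and is unlikely at these exposures.

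We should also consider the baseline. Either intervention may lower resting hepcidin, but we divide each ceramide result by its own matched solvent-treated culture. JAK inhibition could therefore lower absolute expression while preserving, or even somewhat enlarging, the fold response.

Finally, 5 μM is well above this inhibitor's nanomolar potency against purified JAKs, so it could touch other kinases. Cellular ATP competition narrows that margin, and it would have to inhibit our particular kinase substantially. Nothing given suggests that, although an unexpected block would need confirming with a different JAK inhibitor.

We should expect STAT3 knockdown to reduce induction strongly, towards onefold, with any remainder depending on residual STAT3. The inhibitor group should retain roughly the induction of its DMSO control. A STAT3 blot and a demonstration that the inhibitor blocks IL-6-induced STAT3 phosphorylation would confirm that both interventions worked.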